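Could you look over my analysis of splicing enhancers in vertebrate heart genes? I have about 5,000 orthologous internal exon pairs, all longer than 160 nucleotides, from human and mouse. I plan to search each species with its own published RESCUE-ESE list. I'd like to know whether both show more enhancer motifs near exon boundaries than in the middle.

Your plan suits this pair of species. Using separate lists causes trouble when one has unusual base composition and favours amino acids that are avoided near exon boundaries. The zebrafish list is like that, and it would probably flatten or invert the profile. You are using the human and mouse lists, both of which already agree with the amino acid trends at their species' boundaries. Go ahead with them.

Start by removing duplicate exons contributed by alternative transcripts, so that heavily annotated genes do not count several times. Take every sequence from the sense strand.

Next, mark out the same regions in both species. At your exon lengths, 40 nucleotides at each end and 40 in the centre will never overlap. Fix those widths before looking at the results.

Search the human exons with the human hexamers and the mouse exons with the mouse hexamers, allowing overlapping hits. Each 40-nucleotide region contains 35 hexamer windows. Add up the hits for each type of region and divide by its total windows to get the density.

Then divide the density of each flank by that of the centre, keeping the upstream and downstream ends apart. Resample orthologous gene pairs to put confidence intervals on the four ratios. Ratios reliably above one in both animals answer your question. Raw densities are less comparable, because the lists differ in size.

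You can add synonymous codon shuffling as a supporting analysis. Expect it to be conservative, since it gives no credit for enhancer signal that lies in the protein sequence itself.

When you write up, describe the result as enrichment of predicted motifs. Showing that any particular site promotes exon inclusion would take an experiment, such as mutating it in a minigene.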